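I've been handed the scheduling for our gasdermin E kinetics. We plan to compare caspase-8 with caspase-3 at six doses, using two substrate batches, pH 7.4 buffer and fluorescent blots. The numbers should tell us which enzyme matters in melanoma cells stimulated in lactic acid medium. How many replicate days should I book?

Every replicate would put both enzymes in the same inherited conditions. If those suit only one, repetition just makes a biased ranking more precise. I remember that stem-cell-derived lung cells look misleadingly unlike primary cells when both are grown with the fibroblasts that only the primary cells need.

My equivalent is neutral buffer, standing in for cells that probably acidify. I could spend both batches wrongly ruling out caspase-8.

On the little evidence available, it cuts gasdermin E markedly better at pH 6.5 and may bypass caspase-3 in acidified cells. So I'll book one pilot day first: pH 7.4, 7.0 and 6.5, with 2 µM substrate, with and without 100 nM enzyme. Then I'll measure intracellular pH under our stimulus, repeat the digests at that value, and let their scatter set the number of days.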